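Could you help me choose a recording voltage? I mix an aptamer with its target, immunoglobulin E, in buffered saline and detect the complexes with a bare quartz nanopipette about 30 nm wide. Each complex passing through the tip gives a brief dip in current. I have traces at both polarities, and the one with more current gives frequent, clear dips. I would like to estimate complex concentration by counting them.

Keep the polarity that gives clear dips. The lower-current polarity is preferable when aptamers line a rectifying pore and switch shape, because changes in that layer's charge density and ion permeability add there and roughly cancel at the other polarity. Your pipette is bare, and your signal comes from passing complexes obstructing it, so that cancellation cannot arise.

Hold the voltage fixed, set a detection threshold well above the noise, and count events per second. Run aptamer-only and protein-only controls to identify the complexes, then read unknowns against an event-rate calibration made in the same buffer.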